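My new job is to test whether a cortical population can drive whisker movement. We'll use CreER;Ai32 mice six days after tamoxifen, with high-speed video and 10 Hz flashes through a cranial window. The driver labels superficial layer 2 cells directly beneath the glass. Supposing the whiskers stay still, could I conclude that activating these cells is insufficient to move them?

Most people would ask whether the cells lie too deep for blue light, but these sit just under the window.

I'm more concerned that the experiment follows so closely on induction. Recombination permits a cell to make a protein, yet says little about how much it has made. If my neurons hold too little opsin to fire, I'd call them insufficient without having activated them.

In one spinal dorsal horn line, induced Ai32 is subthreshold at a week and needs roughly three, probably because the channel builds up gradually. I can only suspect the same in cortex.

Since the interval may decide whether light fires anything, I'll move testing to at least three weeks after tamoxifen. I'll also record from labelled cells under the same window and light, scoring spikes at 0.1, 2 and 10 Hz, because even lifelong expression doesn't ensure that a population follows trains. Still whiskers will count only for stimulation that I know produces spikes.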